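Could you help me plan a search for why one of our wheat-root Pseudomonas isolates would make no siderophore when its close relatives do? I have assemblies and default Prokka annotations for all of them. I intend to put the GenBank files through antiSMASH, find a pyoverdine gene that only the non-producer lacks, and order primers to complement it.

Begin with unannotated FASTA files for the isolate and all its relatives, running each through antiSMASH with `--genefinding-tool prodigal`. Default Prokka drops genes that overlap a predicted RNA, even an antisense tRNA, so your route could have you complementing a gene the isolate already has. Match the newly called genes by protein similarity and order. Count a recovered gene with close homologues as present, and flag the disagreement. Order primers only for a gene that is still missing after a tblastn search of the assembly.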